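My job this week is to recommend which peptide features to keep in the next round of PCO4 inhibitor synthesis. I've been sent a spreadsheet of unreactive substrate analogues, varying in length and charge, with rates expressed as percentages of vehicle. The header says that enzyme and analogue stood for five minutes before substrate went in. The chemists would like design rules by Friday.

The obvious move is to correlate those percentages with length and charge. But five minutes with a mimic can lift PCO4 activity to several times that of vehicle, so each number may blend activation with inhibition. My rules could reject the very features we need. I'll request new rates with analogue and substrate delivered simultaneously, divide by vehicle handled likewise, and confirm clear decreases by dose-response in that order. Those values will guide synthesis. Preincubated rates belong in a separate column, where higher ratios flag possible priming.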